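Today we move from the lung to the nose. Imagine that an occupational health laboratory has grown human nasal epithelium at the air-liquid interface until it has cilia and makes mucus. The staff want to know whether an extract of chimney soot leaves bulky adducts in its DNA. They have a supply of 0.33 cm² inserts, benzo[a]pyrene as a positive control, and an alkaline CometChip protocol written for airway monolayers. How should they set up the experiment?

Begin with the repair inhibitors. A comet detects breaks, and the breaks made while cutting out an adduct close quickly. Hydroxyurea (HU) and cytarabine (AraC) hold them open, so a monolayer protocol typically calls for 1 mM and 10 µM. In differentiated bronchial tissue, however, that pair damages even the vehicle controls, and a modest response can get lost in the background. Nobody knows why the tissue is more susceptible. You might expect slowly dividing cells to need more inhibitor, but you should search downward, around 0.25 mM HU and 2.5 µM AraC.

Those figures rest on limited bronchial work from one laboratory. For the nose, they only tell you where to center your own pilot.

Put 0, 0.125, 0.25, 0.5 or 1 mM HU in the basal medium, with AraC at one hundredth of the molarity, for the whole 24-hour exposure. Rinse away the mucus. At every level, give some inserts buffered saline with 0.5% DMSO on top, and give others benzo[a]pyrene in that vehicle. Surface dose is concentration times volume over area, so 25 µL of 7.5 µg/mL delivers about 0.57 µg/cm². Much less may show nothing.

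Next, scrape the tissue and digest it for 10 minutes at 37°C in 0.025% trypsin with 0.75 mg/mL collagenase. Add trypsin inhibitor, disperse, dilute and load into 40 µm microwells without lingering at room temperature. Run the comets and take each insert's median percent tail DNA.

You want a pair that exposes the positive control, is not itself cytotoxic, and leaves vehicle tails no higher than 20–30%. Check lactate dehydrogenase release and barrier resistance for injury, and CYP1A1 induction for metabolic competence.

Only then test your soot dilutions, with and without inhibitors, each against its matching vehicle. A response that needs the inhibitors points to excision repair, although it cannot tell you which adduct formed.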